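In the mesophyll (inner photosynthetic tissue) of rice leaf blades, brief formaldehyde fixation followed by the clearing solution ClearSee leaves some nuclear fluorescent proteins bright and others hard to detect. For mTurquoise2, mKOκ and tdTomato, 1.5 hours of fixation suffices. mClover3 needs surface scraping and three hours. mNeonGreen is weak and visible only at cut edges, and neither scraping nor overnight fixation adequately preserves it. Using one protocol for every reporter can therefore make positive tissue look negative.

A likely explanation is that ClearSee unfolds proteins that are not fixed thoroughly enough, and mNeonGreen may be especially sensitive.

For mClover3, scrape and then fix for three hours. This gives strong signal, though complete preservation isn't established. For mNeonGreen, image live. Scrape the upper (adaxial) surface of a 4 cm segment two or three times with a razor blade. Transfer it to phosphate-buffered saline (PBS) and mount it with the scraped face towards the objective. The signal is clear, but autofluorescent structures remain. Scraping removes the epidermis and some mesophyll, so confirm that your cells survive.

The following is a workable clearing recipe.

1. Scrape the surface where needed.
2. Place 5 mm segments in 4% formaldehyde, freshly made from paraformaldehyde, with 0.1% Silwet L-77.
3. Fix under vacuum at room temperature for 1.5 hours, or three for mClover3. Release and reapply the vacuum five times initially, then every 15 minutes.
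4. Wash twice in PBS for one minute each.
5. Gently agitate in ClearSee (10% xylitol, 15% sodium deoxycholate and 25% urea, all w/v) at room temperature for four days to four weeks, replacing it every one to three days. Four days suffices for young leaves.

The short fixation is right for detecting well-expressed nuclear mTurquoise2, mKOκ or tdTomato in rice mesophyll. In rice, detection after clearing isn't established for other reporters, weak promoters, non-nuclear fusions or other cell types. Check these cases first, along with other grasses.

To check, image live, fixed-only and cleared pieces of a known positive leaf. Scrape the uncleared pieces just before imaging, because the intact surface scatters light. Compare each piece with identically treated wild type at the same depth and settings, and compare cut edges with centres. If signal in your cells stays distinct from background throughout, keep that preparation. If it fades on clearing or survives only at edges, try scraping before three hours of fixation and recheck. If that fails, or fixation alone removes the signal, image live or change reporter.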